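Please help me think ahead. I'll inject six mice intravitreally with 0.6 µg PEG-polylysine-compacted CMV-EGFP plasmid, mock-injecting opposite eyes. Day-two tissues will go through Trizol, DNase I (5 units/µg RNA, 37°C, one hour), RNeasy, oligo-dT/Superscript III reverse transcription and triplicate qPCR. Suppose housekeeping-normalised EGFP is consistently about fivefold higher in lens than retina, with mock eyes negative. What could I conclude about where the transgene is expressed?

I'll start with the plasmid: 0.6 µg is roughly 10¹¹ copies, deposited right behind the lens. Some will cling to the dissected tissue, and EGFP primers can't distinguish it from cDNA. Neither mock eyes nor oligo-dT priming would exclude that carryover.

Would it survive, though? Compaction protects DNA only while polylysine stays bound, and Trizol's concentrated guanidinium and phenol should break that electrostatic complex. Most DNA then leaves the aqueous phase, the remainder meets a generous hour of DNase, and RNeasy cleans up again. Together, I'd roughly estimate a millionfold or greater reduction of the fraction that reached the tissue sample. That could leave thousands of copies, but even a few thousand cells expressing from CMV should supply far more transcripts. I doubt carryover explains the difference, and no-reverse-transcriptase wells running at least five cycles later in both tissues would confirm that.

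Next I follow the message. Polyadenylated EGFP RNA should be recovered and copied much like the housekeeping RNA. However, mature lens fibres have no nuclei, so lens signal comes from the epithelium and young fibres, while any expressing inner retinal cells are diluted by the many photoreceptors that the particles barely reach. The ratio therefore describes each tissue's RNA pool, and depends on comparable housekeeping expression.

I would conclude that the transgene is transcribed in both tissues at day two, with about fivefold higher relative abundance in lens, as fits intravitreal delivery. That doesn't mean fivefold more total transcript, protein or transfected cells, and identifying the expressing cells would take sections.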